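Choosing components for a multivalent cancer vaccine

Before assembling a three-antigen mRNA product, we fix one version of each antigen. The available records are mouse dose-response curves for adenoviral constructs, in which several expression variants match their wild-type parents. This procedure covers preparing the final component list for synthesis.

1. Keep tied variants eligible. Potent adenoviral delivery can conceal improvements throughout a titration, perhaps because antigen output per transduced cell stays high. Evidence is limited, so test each antigen.
2. Pilot wild-type mRNA in lipid nanoparticles at 1.5 µg, priming and boosting intramuscularly. Aim above background but clearly below adenoviral responses, leaving room for improvement.
3. Compare variants with their parents at that dose, starting with ten mice each. Calculate ratios with confidence intervals to distinguish ties from uncertainty.
4. List reproducible, correctly folded winners, and otherwise use wild type, because synthesis locks in the choice.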